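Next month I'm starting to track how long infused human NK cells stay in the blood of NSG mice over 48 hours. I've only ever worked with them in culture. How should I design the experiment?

I'd pilot with three mice, then use five or six per group. Inject 5 to 10 million washed NK cells in 200 µl PBS by tail vein, without irradiation.

- Collect 20 µl of saphenous blood into EDTA at 2 and 10 minutes and 1, 4, 24 and 48 hours, within your approved limits.
- Stain for human CD45, CD56, mouse CD45 and viability. Lyse without washing and add counting beads to get cells per µl.
- Report those counts rather than calling the first bleed 100%. Human cells can be sequestered within minutes and return later, so check your pilot for a rebound.
- Set gates using uninjected mouse blood spiked with your cells.
- Include a group given human IL-15 if survival matters, since NSG mice support NK cells poorly.
- Harvest lung, liver, spleen and marrow, because early disappearance often reflects redistribution.

Practice tail vein injections now on warmed mice, as a partial miss looks like poor persistence.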